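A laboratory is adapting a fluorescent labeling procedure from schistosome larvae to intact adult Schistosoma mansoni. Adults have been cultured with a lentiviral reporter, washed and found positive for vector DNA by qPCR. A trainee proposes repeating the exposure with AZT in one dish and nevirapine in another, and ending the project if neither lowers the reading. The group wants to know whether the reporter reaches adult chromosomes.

Question 1: Is the stopping rule sound?

No. In intact schistosomula, roughly equal treated and untreated signals can accompany integration, even with nevirapine, which requires no metabolic activation. Adults might behave similarly, so two ineffective drugs would not prove failure.

Question 2: What should decide the matter?

The group should give adults either active, DNase-treated vector or a matched dose inactivated for two hours at 65°C. Early and late cDNA should approach background in the latter at 24–48 hours. They must also recover junctions containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. After removing duplicates and merging sites within 250 bases, they should separately report those where the long terminal repeat's terminal CA touches host DNA. Such junctions, with a heat-sensitive signal, support transduction.

Question 3: Can they assume that adults are insensitive to the drugs?

They cannot, because the evidence is sparse and concerns larvae. They should test adults directly, alongside mammalian cells receiving identical stocks. Inhibition in those cells confirms only that the reagents work.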